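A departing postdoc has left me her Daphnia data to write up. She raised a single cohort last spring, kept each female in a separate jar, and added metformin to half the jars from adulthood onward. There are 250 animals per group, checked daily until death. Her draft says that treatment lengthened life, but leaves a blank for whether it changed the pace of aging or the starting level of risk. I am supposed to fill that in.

What would let me fill that blank? I can fit a Gompertz curve to each group, timing from first exposure, and with this many animals the intervals may be tight. Yet they would say nothing about how the answer moves with another season's mothers or algae.

That matters because intercept and slope pull against each other. Unusually few early treated deaths lower the intercept and steepen the slope, while a few extra do the reverse. The same overall benefit could earn a different explanation in autumn. The evidence for this instability is limited and comes from mice, so only a repeat will show how Daphnia behave.

I'll lead with survival curves and the Cox estimate, and tabulate baseline hazard and doubling time together, with intervals. The blank becomes: "Whether this reflects slower demographic aging awaits replication."

Then I'll start a fresh cohort, fit it on its own, and compare each parameter's treatment effect using z = (effect₁ − effect₂)/√(SE₁² + SE₂²). I'll classify only if direction and magnitude recur. Calling the other parameter unchanged will also take narrow intervals around zero.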